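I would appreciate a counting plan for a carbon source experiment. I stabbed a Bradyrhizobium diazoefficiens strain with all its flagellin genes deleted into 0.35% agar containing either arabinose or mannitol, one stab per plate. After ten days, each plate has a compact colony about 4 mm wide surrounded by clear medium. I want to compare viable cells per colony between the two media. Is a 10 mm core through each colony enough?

Yes, a 10 mm core is enough, and ordinary dilution plating will answer your question.

Clear agar needs more attention when the bacteria can swim. With motile Bradyrhizobium in this gel, expect something like 10⁷ CFU/ml at 4 mm past the visible edge, about 100 times what a steep exponential decline would suggest. Your strain has no flagellins, so it cannot build flagellar filaments or send swimmers ahead. Its cells stay near where they divide, and you can take the visible colony as the extent of the population.

1. Choose at least three independently inoculated plates per medium, all of the same age and agar depth.
2. Centre a sterile 10 mm borer on the colony and remove the full depth of agar, so that you include growth along the stab. Use a sterile spatula to collect any soft gel left behind.
3. Transfer the core to a graduated tube and bring the total volume to 10 ml with sterile diluent.
4. Vortex for 30 seconds, shake for 10 minutes and vortex again. Continue if lumps remain, because a clump of cells produces only one colony.
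5. Make tenfold dilutions of this suspension down to 10⁻⁶, changing tips each time. Plate triplicate 20 µl drops of each on the same counting medium for both treatments.
6. Process a core from an uninoculated plate to check sterility.
7. Incubate for about five days and count a dilution with well-separated colonies, roughly 5 to 50 per drop.
8. Calculate CFU per colony as mean count × 10 ml/(0.02 ml × dilution), with the dilution measured relative to the 10 ml suspension.

Compare the log-transformed totals between media, treating each source plate as one replicate. You do not need a transect through the surrounding agar.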